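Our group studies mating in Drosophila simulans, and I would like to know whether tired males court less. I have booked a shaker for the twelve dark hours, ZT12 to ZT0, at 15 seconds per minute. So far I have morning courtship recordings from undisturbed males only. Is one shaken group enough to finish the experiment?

That group alone could miss an effect. In D. melanogaster, morning courtship largely survives ZT12-ZT0 shaking, drops after ZT16-ZT4, and falls steeply after 16 hours. Transfer to simulans is uncertain, so pilot ZT12-ZT0, ZT16-ZT4 and ZT12-ZT4, each with rested males tested simultaneously.

Also shake a group over ZT20-ZT4 at 30 seconds per minute. It gets the same total jostling and finishing time as ZT12-ZT4 at your current setting, but more opportunity to sleep. If it courts much better, prolonged sleep loss is a likelier cause than physical stress.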